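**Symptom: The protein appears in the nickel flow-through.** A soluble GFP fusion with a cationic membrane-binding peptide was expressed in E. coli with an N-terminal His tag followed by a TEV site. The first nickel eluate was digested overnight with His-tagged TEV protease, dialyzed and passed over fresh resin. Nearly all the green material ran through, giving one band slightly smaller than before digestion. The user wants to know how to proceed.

Keep the flow-through, because it contains your product. Cationic fusions that still carry a His tag sometimes escape nickel capture from lysate, possibly through tag masking. That problem can respond to 0.2% sarkosyl for 15–18 hours at room temperature before clarification. Here, TEV has removed the tag, as the smaller band supports, so the protein should pass through while the tag, protease and uncut fusion stay bound. No detergent is needed. Pool the flow-through with any clean green wash, confirm the mass, and concentrate as usual.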